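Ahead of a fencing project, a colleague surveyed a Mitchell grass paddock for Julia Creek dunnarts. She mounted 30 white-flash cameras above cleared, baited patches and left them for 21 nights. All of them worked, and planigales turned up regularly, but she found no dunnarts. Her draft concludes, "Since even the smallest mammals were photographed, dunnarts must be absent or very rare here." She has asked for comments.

The survey supports neither half of that conclusion. Planigales show that the sensors fire, but resident Julia Creek dunnarts can go largely unrecorded at the same stations. Expect this arrangement to detect them roughly a tenth as often per night as box traps.

The draft needs the chance of detecting the dunnart if it were present. Take p, its independent detections per working night with this setup on occupied ground, and compute P = 1 − (1 − p)^n. With a rough planning value of one event in 2,000 nights, her 630 camera-nights give about 27%. She would miss a resident population nearly three times in four.

She should report that probability, call the result inconclusive, and recommend box trapping. A suitable session uses 100 traps, 50 m apart, baited with peanut butter and bacon for seven nights in the cool, dry season. One session can fail, so she should plan repeats.

The evidence behind these rates is narrow, and other teams' findings vary. She should check them by alternating both methods on an occupied grid nearby.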